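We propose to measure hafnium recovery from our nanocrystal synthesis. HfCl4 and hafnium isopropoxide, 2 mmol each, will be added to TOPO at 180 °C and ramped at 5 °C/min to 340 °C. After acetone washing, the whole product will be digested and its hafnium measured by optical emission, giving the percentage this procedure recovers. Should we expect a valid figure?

The reactants are present throughout warming, which can let a product form before the intended conditions arrive. In TOPO this ramp yields monoclinic rods, probably through early nucleation, whereas dropping the premixed solids into solvent at 340–390 °C yields tetragonal dots, slightly smaller at the hotter end. Someone who needed tetragonal material would have to add hot.

For that to mislead you, however, your answer would have to depend on obtaining a particular structure. You will dissolve the product and count its hafnium, and a dissolved atom keeps no record of its crystal. The figure will be valid for the procedure you are assessing, although its size must be measured. Keep the ramp, digest completely as for any oxide, and divide the hafnium found by the 4 mmol supplied.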